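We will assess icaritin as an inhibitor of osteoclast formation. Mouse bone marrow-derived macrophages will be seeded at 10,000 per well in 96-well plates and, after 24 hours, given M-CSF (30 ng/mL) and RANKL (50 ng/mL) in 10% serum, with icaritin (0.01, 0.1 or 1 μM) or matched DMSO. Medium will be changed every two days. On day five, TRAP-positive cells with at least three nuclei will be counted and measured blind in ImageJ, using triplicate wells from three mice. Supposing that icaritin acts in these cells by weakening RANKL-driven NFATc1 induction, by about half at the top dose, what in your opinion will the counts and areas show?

NFATc1 drives expression of TRAP and of fusion genes such as DC-STAMP, and it amplifies its own transcription. Halving its induction should leave fewer precursors committed by day five and reduce fusion among those that do commit. Area should be especially sensitive because large osteoclasts need repeated fusion.

Loss of precursors could also lower counts, but that would require appreciable toxicity or growth arrest at 1 μM or less. Icaritin's cytotoxic effects generally need several to tens of micromolar, serum binding lowers the free concentration further, and M-CSF supports survival throughout. With DMSO matched, this is an unlikely explanation for a decrease. Blind scoring and three mice, treated as the biological replicates, suit the comparison.

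I expect a dose-dependent fall in both number and size. Vehicle wells should contain many large, spread osteoclasts, with little change at 0.01 μM and a modest reduction at 0.1 μM. At 1 μM, counts should be clearly lower, perhaps by roughly half, with smaller cells, fewer nuclei per cell and a proportionally greater fall in total osteoclast area.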